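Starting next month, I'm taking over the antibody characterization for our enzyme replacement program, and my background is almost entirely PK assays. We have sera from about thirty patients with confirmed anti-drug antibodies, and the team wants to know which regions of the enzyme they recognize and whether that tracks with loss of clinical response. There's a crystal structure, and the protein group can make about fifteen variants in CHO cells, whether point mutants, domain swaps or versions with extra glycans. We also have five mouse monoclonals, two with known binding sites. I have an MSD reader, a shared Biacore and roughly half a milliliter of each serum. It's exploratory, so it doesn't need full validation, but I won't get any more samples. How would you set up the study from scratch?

I'd build a solution competition assay on the MSD. Preincubate each serum with unlabeled wild-type or variant enzyme, then measure remaining IgG binding to captured biotinylated wild type. A variant that competes poorly has lost epitopes that patient recognizes.

Spend about ten variants on broad surface coverage, using domain swaps where a homolog folds well and added glycans elsewhere. Save five for point mutants once patterns emerge. Check each by size exclusion, activity and monoclonal binding, because misfolding mimics epitope loss. Use the Biacore to bin the five monoclonals, which can then serve as blockers for independent confirmation, or as your fallback if variants fail.

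Develop the assay with the two mapped monoclonals spiked into normal serum, using anti-mouse detection, then pilot a few high-titer patients. Aliquot everything at first thaw and reserve half. Titrate each serum, choose a dilution in its linear range, and run duplicates with enough competitor for wild type to inhibit over 90 percent. At 1:100, the whole panel takes roughly 20 microliters. Report inhibition relative to wild type on the same plate.

Also measure titer and neutralization of enzyme activity and, where relevant, cellular uptake, since these may explain response better than epitope does. Define loss of response beforehand, test blinded, and treat associations in thirty patients as leads.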